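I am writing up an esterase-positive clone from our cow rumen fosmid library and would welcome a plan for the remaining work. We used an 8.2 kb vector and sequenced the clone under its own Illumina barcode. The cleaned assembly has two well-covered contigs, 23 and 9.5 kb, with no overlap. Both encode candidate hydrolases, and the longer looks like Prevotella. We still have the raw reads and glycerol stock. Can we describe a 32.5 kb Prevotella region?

Resolve the circular construct with long reads before calling this one region or giving it one source. You may have cloned two unrelated fragments with a complete vector at each boundary. Identical backbones become one in a short-read assembly, and cleaning removes the remaining evidence. Such a molecule would be 48.9 kb, against 40.7 kb for an ordinary clone. Both satisfy the packaging limits of around 38 to 52 kb.

1. Streak the stock to single colonies, since a mixture of two clones can mimic the junction pattern below. Resequence if the original culture's purity is doubtful.
2. Inspect all four contig ends in the uncleaned reads. An interrupted insert touches vector at two ends, while separate inserts touch it at every end.
3. Divide the vector's median coverage by that of the inserts. A value near one suggests a single backbone, and near two suggests a pair. Your individual barcode permits this comparison, but uneven coverage can distort it. Both this ratio and the junction count are reasoned expectations that lack validation.
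4. Put your main effort into a long-read assembly that includes vector. Insist on reads that enter each backbone from unique sequence and exit into unique sequence.
5. Verify it using an enzyme with one site per backbone and none elsewhere. You should see one fragment near 41 kb or two totaling about 49 kb, in agreement with the assembly.

Should reads or a sequenced PCR product show a vector-free connection, describe one region. Should backbones separate the contigs, give each its own annotation and taxonomy, and consider terminal genes possibly incomplete. Either piece could supply the esterase, so express the candidates individually. Internal gene order stays informative regardless.

Your draft can currently say, "The clone produced two contigs, which may be parts of one insert or independently cloned fragments. Their linkage in rumen DNA is undetermined."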